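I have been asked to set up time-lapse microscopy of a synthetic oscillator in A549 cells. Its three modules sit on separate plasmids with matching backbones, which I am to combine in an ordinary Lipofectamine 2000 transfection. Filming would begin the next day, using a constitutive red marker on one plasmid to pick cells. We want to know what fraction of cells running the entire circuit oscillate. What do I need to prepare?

Above all, I need a distinct constitutive color on every module, separate from the oscillator's readout. Only around half of expressing cells will detectably express all three, so picking red cells risks scoring incomplete circuits as failures. More DNA will not fix that. I will unmix using single-plasmid wells and set each threshold from a well omitting that module. A pilot will tell me whether red predicts the other two colors closely enough. Unless it does, I will film extra fields and score only cells with all three markers.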